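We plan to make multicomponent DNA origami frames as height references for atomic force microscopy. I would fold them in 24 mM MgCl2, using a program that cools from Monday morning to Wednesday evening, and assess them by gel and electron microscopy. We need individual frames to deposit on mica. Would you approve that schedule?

I would shorten it. In the few designs where the effect is known, multi-day cooling adds many multimers and aggregates while giving scarcely more monomer, so expect that risk for your frames. Find their folding window by cooling from 67 °C at 30 minutes per degree and noting where 350 nm light scattering rises strongly. For production, hold at 67 °C for 15 minutes, cross only that window at 30–60 minutes per degree, and chill quickly to 4 °C. Confirm monomers by gel and shape by electron microscopy, then deposit that batch.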